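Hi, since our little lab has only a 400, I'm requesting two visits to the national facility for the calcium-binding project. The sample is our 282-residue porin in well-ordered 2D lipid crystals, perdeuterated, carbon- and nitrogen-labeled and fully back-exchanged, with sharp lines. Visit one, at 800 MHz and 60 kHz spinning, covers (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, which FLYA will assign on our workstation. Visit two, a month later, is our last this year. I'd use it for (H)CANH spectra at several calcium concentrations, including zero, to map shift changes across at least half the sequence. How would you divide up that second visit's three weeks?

The split depends on how many peaks you can name when you arrive. An (H)CANH peak reports on a residue only if that site is rigid enough for cross-polarization, resolved and correctly assigned, and your target needs at least 141 such residues.

Full back-exchange removes the worry about missing barrel amides, and your sharp lines suggest that 800 MHz and 60 kHz will serve well. But sharp lines describe only the residues you can see. Porin loops are often mobile or disordered even in good crystals, and acidic loops are plausible calcium sites. Among the visible residues, the longer transfers, particularly in (H)(CA)CB(CA)(CO)NH, will lose weaker peaks, and FLYA cannot reliably bridge missing links. If, for illustration, 70% of residues were visible and 60% of those securely assigned, you would have about 118. Those fractions are guesses, but plausible enough that I would not count on half the sequence from visit one. Gaps in the map could then hide the very site you want.

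Calcium could also shift peaks through lipid binding or crystal packing. Telling a compact binding site from such diffuse effects again takes good coverage, which extra concentrations will not provide and your 400 is unlikely to rescue.

Assuming one to two days per (H)CANH, including sample changes, four concentrations need about eight days. I would budget one day for setup, eight for zero, two intermediate concentrations and saturating calcium, and twelve for further assignment. Spend those twelve on amide-to-amide correlations such as (H)N(CA)(CO)NH and more signal in the weakest CB experiments, using the calcium-saturated sample if it reveals new peaks.

Devoting all three weeks to titration carries a real risk of leaving you with good curves for too few identified residues. Check FLYA's assignments against the sequential strips during the intervening month, and release the twelve days to titration only if comfortably more than 141 residues are both secure and resolved in (H)CANH.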